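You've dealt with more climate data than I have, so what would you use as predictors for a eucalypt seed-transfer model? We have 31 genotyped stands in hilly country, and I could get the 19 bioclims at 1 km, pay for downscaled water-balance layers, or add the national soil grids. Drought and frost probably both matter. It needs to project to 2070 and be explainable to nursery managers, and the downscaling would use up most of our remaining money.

I'd use four or five variables chosen for drought and frost, built from free data, and keep the money for now. With 31 stands, all 19 bioclims would invite overfitting and be hard to explain.

Start with an aridity index (rainfall over potential evapotranspiration), rainfall of the driest quarter, minimum temperature of the coldest month and maximum temperature of the warmest month. You can estimate evapotranspiration from monthly temperatures using Hargreaves. For nursery managers, these become how dry, how harsh a dry season, how frosty and how hot. Where two correlate above about 0.7 across your stands, keep the one with the clearer mechanism.

The main weakness is frost, because 1 km cells miss cold air pooling in valleys. Calculate topographic position from a free 30 m elevation model and see whether it improves predictions. From the soil grids, I'd try only available water capacity, or phosphorus if your stands span contrasting geology. Hold terrain and soil constant for 2070.

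Compare these few candidate sets using redundancy analysis, with and without correction for population structure, leaving out geographic groups of stands in turn. Then project with about five climate models under two emissions scenarios, using the same data product for baseline and future. Flag places where 2070 falls outside your sampled climates, since those recommendations are extrapolations.

The downscaling becomes worthwhile if your stands contrast sharply in aspect or drainage over short distances and terrain clearly improves the model. Even then, ask for a sample first, and confirm that it includes 2070 layers. Otherwise, I'd spend the money on a winter of temperature loggers at the stands and a small seedling drought and frost trial.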